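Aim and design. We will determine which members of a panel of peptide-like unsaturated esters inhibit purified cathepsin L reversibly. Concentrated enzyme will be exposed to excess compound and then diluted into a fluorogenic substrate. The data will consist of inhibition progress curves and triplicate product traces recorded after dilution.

Primary analysis. We will compare recovery after 1 and 12 hours of exposure, however soon the progress curves flatten. Some such esters inhibit within 30 minutes, yet recovery that is substantial at 1 hour nearly vanishes by 12. Final steady rates will be divided by age-matched vehicle rates to allow for enzyme decay.

Classification. Substantial, sustained recovery will count as reversible over this interval. Because reversible inhibitors can also show declining recovery, we will designate a declining compound irreversible only if inactivity outlasts prolonged dialysis and mass spectrometry shows a persisting adduct.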